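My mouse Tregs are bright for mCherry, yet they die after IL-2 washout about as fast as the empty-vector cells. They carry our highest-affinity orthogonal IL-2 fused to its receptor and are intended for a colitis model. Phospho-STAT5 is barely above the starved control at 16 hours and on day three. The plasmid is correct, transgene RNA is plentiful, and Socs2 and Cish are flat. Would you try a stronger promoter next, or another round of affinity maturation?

Data like these arise when a fusion is transcribed but signaling is blocked upstream from the outset. Feedback shutdown would instead give an early peak with Socs2 and Cish induction. Your tight binder may engage its receptor soon after synthesis and trigger its disposal. That mechanism is unproven, but I would try lowering affinity first.

Rebuild with a range of selective ligands, including those you rejected as poor soluble agonists. When tethered, these can outperform potent ones. Combine each with several glycine-serine and CD25-derived linkers spanning the modeled gap, since a mismatched linker can hide a good ligand. Retain your present construct for comparison, as evidence for this reversal remains slim.

Repeat both phospho-STAT5 time points with starved and fed controls, watching mCherry-negative cells for bystander activation. Pick the construct whose mCherry-positive fraction rises most during washout, calculated as day five over day one, and require supporting Bcl-2 and dye dilution results.

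Meanwhile, stain the fusion itself, because mCherry cannot report receptor abundance. Low surface protein with ample total protein suggests retention or internalization. Little of either suggests degradation or poor production.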